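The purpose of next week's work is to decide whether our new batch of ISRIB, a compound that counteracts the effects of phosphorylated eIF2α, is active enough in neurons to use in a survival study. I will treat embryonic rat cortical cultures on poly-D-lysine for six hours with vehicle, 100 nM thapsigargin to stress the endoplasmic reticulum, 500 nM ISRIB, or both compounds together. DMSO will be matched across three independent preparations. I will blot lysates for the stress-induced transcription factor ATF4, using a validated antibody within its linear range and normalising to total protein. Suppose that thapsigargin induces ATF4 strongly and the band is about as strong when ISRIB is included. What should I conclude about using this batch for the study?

An unchanged ATF4 band could mean dead compound, but only if good ISRIB would reliably have lowered it under these conditions. Underdosing is unlikely, since ISRIB usually acts at low nanomolar to tens of nanomolar concentrations, and 500 nM leaves a wide margin. A saturated blot or a solvent effect could hide a difference, but your linear range, total protein normalisation and matched DMSO take care of those.

The harder question is whether ISRIB can overcome this much stress. Phosphorylated eIF2α inhibits eIF2B, which reduces the supply of translation initiation complexes and favours ATF4 translation. ISRIB stabilises the active form of eIF2B without removing the phosphate, so enough phosphorylated eIF2α overrides it, even when its binding site is saturated. Although 100 nM thapsigargin is a workable challenge in many dividing cell lines, neurons handle calcium differently and need not have the same balance of phosphorylated eIF2α to eIF2B. Six hours could put them beyond the range where ISRIB works.

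ATF4 is also an imperfect stand-in for the benefit you want. Its abundance reflects transcription and turnover as well as translation, so a partial recovery of eIF2B activity could restore some general protein synthesis while leaving ATF4 high, although laboratories report mixed results on whether this happens in neurons. That recovery might still matter for survival. An active batch and an inactive one could therefore give you the same blot, and three preparations would only reproduce the ambiguity.

I would call the result inconclusive and keep the batch. I am confident that this blot alone cannot condemn it, though less sure where the limit lies in your neurons. Before committing to the survival study, repeat the comparison across lower thapsigargin doses, reading puromycin incorporation alongside ATF4, and include a lot of ISRIB known to be active. If your batch restores translation or lowers ATF4 about as well as the reference, use it. Replace it if only the reference works. If neither works, the assay is still uninformative about the batch.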